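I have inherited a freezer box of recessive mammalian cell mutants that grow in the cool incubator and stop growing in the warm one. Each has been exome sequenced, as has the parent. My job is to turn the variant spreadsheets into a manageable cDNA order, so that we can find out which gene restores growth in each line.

My first impulse is to look for fragile versions of essential proteins and delete the nulls. But would a null really fail in both incubators? Only if the gene is needed in both. Heat could create the need, in which case an early stop is a perfectly good cause.

So I will keep stops, frameshifts, canonical splice changes, missense changes and in-frame indels, provided they are homozygous or hemizygous and missing from the parent. Nor will I penalize genes listed as dispensable. Those scores mostly describe life at 37 °C, and a couple of degrees can matter.

That leaves me needing another way to cut the list. I will give each line a day at each temperature, stain DNA, actin and tubulin, and rank genes by their connection to whatever fails. Independent hits earn a promotion, and having paralogs earns no penalty.

I don't know how common causal nulls are, so conserved missense changes in essential genes still get their share. After a rescue, I will knock the gene out in cool-grown parental cells and see whether warmth alone exposes a defect that the cDNA corrects.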